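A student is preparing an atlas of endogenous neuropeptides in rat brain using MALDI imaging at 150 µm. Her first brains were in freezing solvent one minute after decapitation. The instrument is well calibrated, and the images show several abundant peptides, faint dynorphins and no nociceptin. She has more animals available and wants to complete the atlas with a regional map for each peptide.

**Can she record nociceptin as absent?**

No. Peptidases attack labile peptides until freezing is complete, and probably again when sections thaw. A one-minute dissection does not prevent this, so a blank image may reflect handling.

**How should she treat the remaining brains?**

She should permanently inactivate the enzymes before freezing. With a conductive stabilizer preheated to 95 °C, she loads the whole fresh brain, evacuates the holder and selects the structure-preserving fresh-tissue program. Heating begins at a constant delay, within a minute of decapitation, and runs to completion. She then freezes the brain at −80 °C. Many intact peptides should give roughly double to six times the signal, and nociceptin should appear. The accompanying slight flattening, drying and voids are acceptable at 150 µm.

**How can she tell that it worked?**

Gains differ among peptides and regions, so she compares both preparations in a pilot. Within each region, she divides a fragment's intensity by its parent's, such as substance P(1–9) by substance P. A stronger parent together with a weaker fragment indicates real preservation.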